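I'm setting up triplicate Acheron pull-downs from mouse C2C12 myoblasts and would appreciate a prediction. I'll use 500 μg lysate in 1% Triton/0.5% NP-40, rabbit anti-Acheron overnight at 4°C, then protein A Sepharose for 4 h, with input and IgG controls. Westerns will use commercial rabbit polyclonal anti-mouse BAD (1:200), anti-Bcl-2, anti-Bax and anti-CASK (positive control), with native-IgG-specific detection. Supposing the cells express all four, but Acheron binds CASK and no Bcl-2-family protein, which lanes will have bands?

Once you lyse the cells, an Acheron–CASK complex is diluted into detergent and spends most of a day in the cold before being washed. A weak complex could dissociate during that time. However, Triton and NP-40 are non-ionic and preserve many protein interactions, and only a small fraction of the CASK in 500 μg of lysate needs to remain bound to be visible. With protease inhibitors present, I would expect some loss of yield at most.

Bax meanwhile experiences something it would not in a healthy myoblast, because these detergents can change its conformation and promote binding to Bcl-2. That would matter if you were precipitating either protein. Here neither has a link to Acheron, so any newly formed pairs should stay in the supernatant. General sticking to beads should be slight and would also appear with control IgG.

At elution, the rabbit antibody comes off with its cargo and separates into heavy and light chains. The light chain, at about 25 kDa, runs close to BAD, Bcl-2 and Bax, and an ordinary anti-rabbit secondary could make it look like an interaction. Your native-IgG-specific reagent largely ignores those chains, provided you fully reduce and boil the samples. Any residual signal would be shared with the IgG lane.

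You should therefore see all four proteins in the input lanes, with CASK at roughly 105–110 kDa, Bcl-2 at 26 kDa, BAD at 23 kDa and Bax at 21 kDa. The Acheron pull-down should show CASK, with no specific BAD, Bcl-2 or Bax band. The IgG control should show none of the four.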